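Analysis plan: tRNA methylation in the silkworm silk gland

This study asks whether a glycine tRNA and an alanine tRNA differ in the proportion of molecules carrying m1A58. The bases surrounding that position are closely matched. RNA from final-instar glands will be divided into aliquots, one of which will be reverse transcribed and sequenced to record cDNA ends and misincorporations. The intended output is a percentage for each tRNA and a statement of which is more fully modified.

The primary comparison will use LC-MS. Reverse transcriptase copies some m1A residues correctly, at a site-dependent rate, so a weaker sequencing signal cannot establish lower methylation even between closely matched sequences. Short oligonucleotide curves will not be used for conversion because their slopes may not transfer to native tRNA.

Sequencing will be summarised as s = a + (1 − a)m, where a is the fraction of reads covering the 3′ neighbour that terminate there and m is the site's mismatch fraction. A methyltransferase-deficient control will establish specificity and background. Assuming equal recovery of stopped and read-through cDNAs, occupancies will be listed, unranked, as between corrected s and 100%.

Single-site fragments from another aliquot will be digested and quantified with an isotope-labelled internal standard. Occupancy will equal m1A per total adenosine times the fragment's adenosine count. Site totals will be checked against each intact tRNA, and differences within the roughly 10% error will remain unresolved.

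Because evidence for unequal detection is limited to rRNA, we will check it by calculating s/occupancy, reusing each value only for its own site and protocol.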